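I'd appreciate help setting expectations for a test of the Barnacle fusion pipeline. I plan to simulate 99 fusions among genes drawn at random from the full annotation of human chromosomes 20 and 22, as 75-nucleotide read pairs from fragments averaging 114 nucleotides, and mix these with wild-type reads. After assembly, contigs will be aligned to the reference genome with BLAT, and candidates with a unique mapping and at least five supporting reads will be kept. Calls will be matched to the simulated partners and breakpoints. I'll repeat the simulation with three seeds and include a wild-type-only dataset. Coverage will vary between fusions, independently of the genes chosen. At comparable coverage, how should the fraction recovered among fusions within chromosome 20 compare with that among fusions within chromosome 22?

Let's start with what produces a call. We need a contig that crosses the junction, enough supporting reads, and a unique genomic placement for its parts. Matching coverage roughly equalises the first two conditions, and the short fragments affect both chromosomes alike. Uniqueness, however, depends on which sequences we drew.

Here the chromosomes differ. Chromosome 22 is rich in segmental duplications, including the 22q11 low-copy repeats, and carries the immunoglobulin lambda locus and many duplicated genes and pseudogenes. Chromosome 20 has much less duplicated sequence. Drawing from the full annotation includes these difficult genes. A correctly assembled fusion can then have one arm that BLAT places almost equally well at several loci, so our filter discards it. Extra coverage cannot separate identical copies, and in the final list that loss looks just like a failure to assemble.

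Is this big enough to matter? Many paralogues differ enough for a long contig to resolve them, so duplication does not always mean loss. But either partner can sink a fusion. As a rough illustration, if 10 to 15% of chromosome 22 genes are ambiguous, against 2 to 4% on chromosome 20, we lose about 19 to 28% of fusions versus 4 to 8%. The wild-type-only dataset will not reveal this, because it measures false calls.

We should therefore expect lower recovery on chromosome 22 at comparable coverage, plausibly by ten to twenty points, although the size depends on the genes drawn and the uniqueness threshold. With only a few dozen fusions per group, one seed could obscure the gap. We can check the cause by aligning the true junction sequences with BLAT beforehand, labelling each as unique or ambiguous, and tracking the contigs rejected for multiple mapping. If duplication is responsible, the extra misses will cluster there, and fusions with two uniquely mappable partners will be recovered about equally on both chromosomes.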